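In certain male-sterile maize, only pollen carrying a restoring mutation functions, so every cross favours new restorers. Some fertile descendants therefore lack the original mutation, and demanding it in all of them can eliminate the right gene.

Mobile DNA elements called SVAs sometimes carry neighbouring DNA to new locations. Counting only long passengers with one genomic match misses those that are tiny or shared among sibling insertions. Both rules demand something that real cases can lack.

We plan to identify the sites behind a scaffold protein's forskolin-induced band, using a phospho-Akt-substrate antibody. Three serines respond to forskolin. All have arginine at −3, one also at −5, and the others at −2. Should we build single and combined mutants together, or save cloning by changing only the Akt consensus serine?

The cheaper route shortlists by ideal appearance, which silently drops genuine but atypical cases.

| Case | Requirement | Overlooked |
|---|---|---|
| Maize | Present in every fertile plant | A gene with exceptions |
| SVAs | Long, unique segment | Short or shared passengers |
| Blot | Full consensus | Two PKA-type serines |

We would undercount detected sites and overpredict signal loss.

Build the panel. Akt-substrate antibodies can recognise PKA-type sites without the −5 arginine, so expect the band to survive one substitution. Blot wild type, singles, doubles and the triple, with and without forskolin, normalising to recovered protein. Find the combination that brings induction to background, and check that it remains functional.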